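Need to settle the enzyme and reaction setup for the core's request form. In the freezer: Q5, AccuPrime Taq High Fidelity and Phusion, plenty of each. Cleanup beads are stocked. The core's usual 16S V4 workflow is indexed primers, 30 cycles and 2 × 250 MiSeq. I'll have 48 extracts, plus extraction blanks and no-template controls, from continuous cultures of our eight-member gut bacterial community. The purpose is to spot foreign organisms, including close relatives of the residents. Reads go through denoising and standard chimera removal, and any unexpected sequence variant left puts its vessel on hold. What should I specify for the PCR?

Any surviving unexpected variant stops a vessel, so the PCR has to be judged by the false sequences it leaves after filtering. Scattered substitutions are mostly absorbed by denoising, though early errors can become abundant enough to resemble a close relative. That favors Q5 or Phusion over the Taq-based AccuPrime blend.

What else does the polymerase do? It leaves some strands unfinished, and these can prime on another resident's 16S sequence to form chimeras. High fidelity does not prevent this. Proofreading enzymes can also trim annealed ends, so the most accurate enzyme need not produce the fewest recombinants. With only eight abundant members, the same chimeras can form repeatedly and look like real variants to the denoiser.

Would standard chimera removal catch them? It should catch most, but those differing from a parent by only a base or two can escape. More aggressive filtering risks deleting the real relatives you want to find, so it is better to make fewer chimeras initially.

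The cycle count matters here. Thirty cycles accommodates sparse samples, but dense cultures should supply plenty of template. The late cycles would then run near plateau, where accumulated products compete with primers and template switching increases. Fewer cycles reduce both chimeras and substitutions, whichever enzyme is used.

Beads remove primers and dimers, but cannot separate out a chimera of the correct length. Blanks reveal reagent contamination, yet lack the resident templates needed to reveal these artifacts. The overlapping reads control sequencing error well, although a relative with an identical V4 sequence will remain invisible.

Specify Q5 with about 10 ng of template per 25 µl, 20 cycles, a 60-second extension and bead cleanup, keeping the core's primers and sequencing. Include replicate reactions of DNA mixed from pure stocks of the eight residents. If these yield no unexpected variants, apply the hold rule as written. If they do, treat those exact sequences as background unless a vessel clearly exceeds their control abundance.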